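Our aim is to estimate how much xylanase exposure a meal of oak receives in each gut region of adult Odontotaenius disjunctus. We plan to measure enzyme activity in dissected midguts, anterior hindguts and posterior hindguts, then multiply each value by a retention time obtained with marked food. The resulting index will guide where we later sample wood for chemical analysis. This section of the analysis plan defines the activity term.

Use the activity of each region's luminal contents in the index, and report wall activity outside it. To obtain that term, slit the segment in buffer at its own pH, opening the peritrophic membrane in the midgut, and collect fluid and wood together. Sonicate and centrifuge, then wash and extract the pellet. Add the xylanase activities of both extracts and divide by beetle mass. Multiply each compartment's value by its own retention time before adding the two hindgut products.

Whole segments would make the midgut term about five times larger while changing the hindgut terms little, because most midgut activity in this beetle remains with the wall. That is enough to hide the roughly twofold lead of the combined hindgut contents, and multiplication would carry the distortion straight into the index.

It remains unproven that the wall's enzymes are cut off from the meal, so describe the index as exposure to recoverable luminal xylanase. Choose the sites for wood chemistry from this contents-based index.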